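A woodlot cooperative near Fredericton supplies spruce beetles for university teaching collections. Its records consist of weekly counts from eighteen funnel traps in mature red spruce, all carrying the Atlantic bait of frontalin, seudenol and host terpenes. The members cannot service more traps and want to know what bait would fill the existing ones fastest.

Each count is roughly the number of beetles passing multiplied by the fraction drawn in. That fraction depends on how the bait resembles their aggregation signal, which varies geographically. A regional product can therefore underperform amid plentiful beetles. It follows that candidates should copy local emissions, even at the expense of the classic ingredient. Here that gives MCOL, seudenol and spruce terpenes without frontalin, for an expected severalfold gain. Since production does not guarantee attraction and field support is limited, compare this mixture, with and without frontalin, against the current bait in randomized blocks.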